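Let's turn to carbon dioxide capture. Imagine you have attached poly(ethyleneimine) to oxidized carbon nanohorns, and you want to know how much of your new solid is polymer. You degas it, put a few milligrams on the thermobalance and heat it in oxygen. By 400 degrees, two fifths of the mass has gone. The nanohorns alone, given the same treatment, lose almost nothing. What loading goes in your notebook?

That curve arises because the balance records everything that leaves, including any support that burns. Polyamine-coated nanotubes seem to burn with their polymer, which can double or triple the apparent loading despite a stable blank. For nanohorns that remains a suspicion, so test it by measuring nitrogen. Run elemental analysis on the clean, degassed product, the support and the polymer. Subtract the support's nitrogen percentage from each of the other two, then divide the product's difference by the polymer's. That is your polymer fraction. If it falls well below two fifths, you were probably burning nanohorns too.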